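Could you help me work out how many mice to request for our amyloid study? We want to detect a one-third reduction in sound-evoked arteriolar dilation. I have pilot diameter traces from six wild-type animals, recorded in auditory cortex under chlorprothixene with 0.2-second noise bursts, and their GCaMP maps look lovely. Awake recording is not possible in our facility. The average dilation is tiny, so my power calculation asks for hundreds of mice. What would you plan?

Most people would first lengthen the burst or average more trials. Neither will restore a response suppressed by chlorprothixene, which can practically abolish arteriolar dilation while sparing wide-field calcium. Your calculation probably seeks one-third of almost nothing.

Run a fresh pilot on roughly 1% isoflurane, with brief induction and no chlorprothixene at any stage. Expect dilation to be slower but intact or larger. Stay below about 1.5%, beyond which it reportedly diminishes.

Wait for stable baselines, select arterioles of similar size and depth in responsive cortex, and play 2 seconds of 80 dB white noise. Fit the peak window and trial spacing to these slower traces. For each mouse, obtain 100 × (peak − baseline) / baseline from averaged diameters.

Published experience is limited and inconsistent, so confirm that wild-type responses clearly exceed silent-trial variation, and pilot a few amyloid mice too. Then redo the power calculation using one-third of the new control mean and the between-mouse standard deviation. Keep the anaesthesia identical in the main study.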